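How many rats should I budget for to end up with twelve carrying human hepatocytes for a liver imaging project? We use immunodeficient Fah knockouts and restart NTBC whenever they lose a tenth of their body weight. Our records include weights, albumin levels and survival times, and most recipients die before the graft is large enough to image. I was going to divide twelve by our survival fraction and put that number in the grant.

That calculation would treat potentially avoidable deaths as a fixed cost. Rats can suffer severe liver injury before losing much weight, so rescue them by date, even when using reduced NTBC. Begin a week before grafting, giving 0.2 mg/L for 7 days and 5 mg/L for 4, repeatedly. Cut a phase short for illness, but never prolong it: at nine days, expect roughly 50% mortality. The evidence is modest, so confirm tolerance in a few ungrafted rats, then base your budget on survival and engraftment under the new schedule.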